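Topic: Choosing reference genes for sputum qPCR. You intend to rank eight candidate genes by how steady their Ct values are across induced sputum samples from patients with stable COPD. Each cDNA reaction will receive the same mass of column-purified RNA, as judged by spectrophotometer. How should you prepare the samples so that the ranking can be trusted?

Likely fault: Ordinary sputum extracts retain bacterial DNA, even after a genomic DNA eliminator column. It reads as RNA, so unequal loading can make a steady gene look variable. Human-specific controls miss it.

Remedy: Vortex one million cells for 5 minutes in the recommended volume of RNeasy Plus Mini lysis buffer with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge for 1 minute at 12,000 × g, run the supernatant through the kit's eliminator column, and finish without DNase. Endpoint PCR then finds no bacterial DNA. If, as seems likely, the DNA shelters in unlysed bacteria, the beads work by cracking them.

Poor substitutes: Repeated DNase gives higher Ct values, particularly for long amplicons. DNA also remains with 3 mm glass beads, or with ceramic beads and TRIzol, Direct-zol or TriPep.

Check: Test RNA directly with universal bacterial primers and a polymerase that is negative without template, including an extraction blank and a spiked aliquot.

Bacterial RNA can still skew loading, so rank the candidates by their stability relative to one another, using only cleared extracts.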